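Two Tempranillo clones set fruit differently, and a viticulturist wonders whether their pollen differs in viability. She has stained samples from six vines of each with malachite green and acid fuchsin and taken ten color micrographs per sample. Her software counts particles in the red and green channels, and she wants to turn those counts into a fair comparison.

Suppose a sample contains N grains, of which V are viable. Every grain appears in red, so the red count is N, provided the minimum area admits small aborted grains.

Green shows cytoplasm, including any small stained blobs that viable grains have apparently expelled. These are absent from red. If reusing the red minimum admits f blobs per viable grain, the green count becomes V + fV. Therefore:

Measured viability = 100 × (V/N) × (1 + f).

Two clones both at 60% would read 60% and 69% if f were 0 and 0.15. Photographing more fields leaves that factor unchanged.

We need f near zero with N and V intact. Since aborted grains need only be counted in red, the minimums can differ. Measure hand-classified objects from both clones, keep the red minimum below the smallest aborted grain, and raise the green minimum to just below the smallest viable grain. Then compute 100 × green / red from summed counts.

The actual f is unknown, so check overlays and manual counts for each clone. If blobs reach grain size, count by hand.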